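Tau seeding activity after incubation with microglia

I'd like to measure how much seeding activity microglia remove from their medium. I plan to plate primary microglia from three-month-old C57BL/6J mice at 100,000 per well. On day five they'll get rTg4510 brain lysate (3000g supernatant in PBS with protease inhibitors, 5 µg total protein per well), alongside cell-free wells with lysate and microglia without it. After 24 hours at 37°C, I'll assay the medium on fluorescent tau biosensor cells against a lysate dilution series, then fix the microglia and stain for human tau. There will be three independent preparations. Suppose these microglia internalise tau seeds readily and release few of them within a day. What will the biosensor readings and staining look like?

Medium from microglia given lysate should produce clearly fewer aggregate-positive biosensor cells than medium from the cell-free lysate wells, probably with some activity remaining. Medium from microglia without lysate should read at background. The lysate-treated microglia should show human tau in cytoplasmic puncta, consistent with endosomes and lysosomes, while untreated microglia should show only background staining.

Uptake moves seeds out of the medium, and with little release over 24 hours, the extracellular pool falls. Degradation of aggregated tau is generally slow and incomplete, so some should still be detectable inside the cells at fixation. C57BL/6J microglia have no human tau of their own, so specific staining must come from the lysate.

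Seeds could also stick to plastic or lose activity at 37°C, but the cell-free wells undergo the same incubation and account for those losses. The lysate's protease inhibitors are diluted substantially in the medium, and any remaining effect would tend to preserve internalised tau without preventing its uptake.

To quantify removal, convert each biosensor reading to lysate equivalents using the unsaturated part of the dilution series. The fraction removed is one minus the ratio of the microglial value to the cell-free value, calculated separately for each of the three preparations. Its exact size cannot be predicted from these details. It measures net clearance from the medium, and seeds held inside the microglia may still be active.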